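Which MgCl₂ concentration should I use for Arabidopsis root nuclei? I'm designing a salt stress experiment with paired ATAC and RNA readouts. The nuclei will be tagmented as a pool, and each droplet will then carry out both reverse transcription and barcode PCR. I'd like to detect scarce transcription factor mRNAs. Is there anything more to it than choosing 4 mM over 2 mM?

Yes. Choose 4 mM, but put unamplifiable decoy DNA and a 3′-blocked complement of the Tn5 adapter into the master mix first, at 1 µM and 0.5 µM respectively. All amounts refer to the droplet. Run reverse transcription at 42°C for an hour and a half.

Extra magnesium alone buys transcripts but leaves a smaller fraction of ATAC reads in peaks. The additives bring that fraction almost back, with RNA undiminished. This is established for mouse fibroblasts on one platform, so check both readouts in roots. Make the supplemented mix your starting condition.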